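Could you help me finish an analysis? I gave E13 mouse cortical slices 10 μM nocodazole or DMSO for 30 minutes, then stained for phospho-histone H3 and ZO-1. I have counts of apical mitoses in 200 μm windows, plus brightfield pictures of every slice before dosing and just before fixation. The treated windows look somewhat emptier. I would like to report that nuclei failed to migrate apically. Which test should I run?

First measure how much the apical surface lengthened. In your brightfield pairs, trace the curved ventricular edge between the same landmarks, and divide the treated after/before ratio by the DMSO ratio. Call this s.

Without microtubules, tall progenitors can shorten and widen, thinning the wall and extending its surface about 1.2–1.3-fold. That would remove about a fifth of the mitoses from each window with no change in migration. Labs differ on this, so rely on your own tracings.

Then proceed as follows:

1. Multiply each treated slice's density by s.
2. Confirm the spreading by looking for thinner walls.
3. Compare ZO-1 endfoot areas en face in spare tissue. If area grew by about s², spreading also occurred perpendicular to the section, and fixed-thickness sections need s² as the multiplier. This could reverse your result.
4. Test corrected densities against DMSO, including the uncertainty in s, and report raw density and s too.

A remaining deficit would fit impaired migration. Because nocodazole can also delay mitotic exit, measuring blocked arrivals takes live tracking.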